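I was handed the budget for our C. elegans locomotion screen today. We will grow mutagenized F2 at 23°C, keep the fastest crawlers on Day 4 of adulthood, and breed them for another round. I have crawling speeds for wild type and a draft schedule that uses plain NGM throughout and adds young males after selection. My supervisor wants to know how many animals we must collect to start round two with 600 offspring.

That number depends on offspring per aged mother, so I should settle the breeding first. Males replace spent sperm, but staying drug-free probably sacrifices progeny, since transient FUdR can raise late mated fertility. I will add 25 µM at 48 hours after egg preparation, return to drug-free plates at 72 hours, and keep the young males.

Support for this is thin, so I will pilot pulsed and untreated wild type, mated and unmated, on Day 4. Then I will divide 600 by viable offspring per pulsed, mated hermaphrodite, counting barren ones too, and add a margin.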